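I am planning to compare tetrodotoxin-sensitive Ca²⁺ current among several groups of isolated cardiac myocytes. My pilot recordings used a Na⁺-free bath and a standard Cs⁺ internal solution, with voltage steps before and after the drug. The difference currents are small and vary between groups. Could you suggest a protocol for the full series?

Change the internal cation to impermeant N-methyl-D-glucamine (NMDG⁺) before collecting more. Both Cs⁺ and K⁺ can exit through Na⁺ channels. That efflux is tetrodotoxin-sensitive, so it survives subtraction and can shrink, erase or invert your signal.

Fill pipettes with 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA (pH 7.3). Bathe every group in 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose (pH 7.4). Titrate both with HCl, exclude Cs⁺, K⁺ and Na⁺, and keep the pipette osmolality slightly lower.

Hold at −100 mV and test every 5 mV from −90 to −25 mV. Subtract matching sweeps in at least 10 µM tetrodotoxin, divide by capacitance, and compare entire curves.

The approach has had only limited testing, in mouse cells, so verify it in yours. The current should withstand 100 µM Ni²⁺ and 1 µM verapamil and disappear on holding at −50 mV. Any cell with outward difference current calls for longer dialysis and a stability check.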